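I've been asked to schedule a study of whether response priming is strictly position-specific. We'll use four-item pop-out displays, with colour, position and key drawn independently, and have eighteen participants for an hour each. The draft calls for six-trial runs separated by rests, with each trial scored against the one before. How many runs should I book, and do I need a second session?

Fatigue is the obvious concern, but random ordering will spread it over repeats and switches alike. My difficulty is that we'd be sizing a study to establish "never" from the shortest delay alone. Replication narrows the uncertainty at the delay sampled and leaves the rest untouched. These little runs would supply plenty of adjacent pairs, few distant ones, and no uninterrupted lags beyond five. I could spend the budget on a convincing null and overstate specificity.

A response can give no benefit at other positions on the next trial, yet give some there two or more trials later. Nobody knows why, and the evidence is too sparse for me to borrow an effect size.

I'll lengthen the runs to about eighty trials and pilot a joint regression on lags one to eight. Then I'll simulate how many blocks we need to exclude a meaningful different-position benefit, both at lag one and averaged over lags two to six. We'll also compare distance-graded transfer with strict specificity and complete transfer, reserving blocks to check their predictions. If that total exceeds an hour, I'll book the second session.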